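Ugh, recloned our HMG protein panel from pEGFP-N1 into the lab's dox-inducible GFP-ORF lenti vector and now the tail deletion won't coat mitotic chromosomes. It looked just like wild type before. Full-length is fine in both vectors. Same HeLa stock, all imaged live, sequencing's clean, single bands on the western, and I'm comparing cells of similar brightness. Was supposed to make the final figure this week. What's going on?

The likeliest cause is that you've moved the GFP. pEGFP-N1 puts it on your protein's C-terminus, whereas a GFP-ORF vector, assuming the name reflects the map, puts it on the N-terminus. GFP there may weaken a nearby DNA-binding region, which full-length tolerates because the tail helps hold it on chromatin. Alternatively, the old C-terminal GFP may have masked a real defect by standing in for the missing tail. Either way, normal full-length behavior doesn't show that the tag is harmless in the mutant.

Compare the two maps, including linkers and any extra residues before the stop codon, since a vector-encoded extension can pass both sequencing and a western unnoticed. Then start moving the exact ORF-linker-GFP cassettes for full-length and the deletion from N1 into the lenti backbone, replacing its GFP. You can transfect those plasmids directly, induce overnight and image without making virus, so an answer within about a week is realistic.

While that's cloning, transiently transfect your four existing constructs side by side, with dox on all of them. If the new deletion still fails, the construct is responsible. If it now coats, look at the transduced line or induction time instead. Keep imaging live at matched brightness, and measure the chromosome to cytoplasm ratio in about 20 metaphase cells each, which may reveal a partial defect you missed by eye. Use H2B-mCherry or minimal DNA dye for the mask, since Hoechst can compete with minor groove binders.

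If restoring C-terminal GFP restores coating, you've confirmed the tag effect, but still need to learn which version reflects the native protein. The best tiebreaker is a much smaller label, such as dye-labeled purified protein introduced into live cells, backed by untagged nucleosome binding assays. Avoid relying on fixed immunofluorescence, because formaldehyde can make HMG proteins appear excluded from mitotic chromosomes.

For this week's figure, show both orientations with their full-length controls, and hold off calling the tail either required or dispensable. Check the panel's other mutants in both orientations too.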